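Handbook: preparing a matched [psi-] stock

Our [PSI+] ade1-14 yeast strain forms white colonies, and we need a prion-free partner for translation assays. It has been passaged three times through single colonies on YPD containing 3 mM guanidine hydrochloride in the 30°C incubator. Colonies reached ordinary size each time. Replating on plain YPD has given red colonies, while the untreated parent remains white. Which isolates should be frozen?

Red colonies arise because guanidine inhibits Hsp104, prion seeds are diluted by division, and restored translation termination at ade1-14 makes pigment accumulate. Near 22°C, 3 mM can itself hinder colony formation, so work in the cold needs a dose pilot. These passages were at 30°C, where that dose is well tolerated, and growth was normal. Finish by the standard procedure.

1. Pick several well-separated, uniformly red colonies. Sectored colonies may still contain cells carrying the prion.

2. Restreak on drug-free YPD beside the parent. Stable red colour shows that the change persists without the inhibitor.

3. Patch onto medium lacking adenine. Cured isolates should fail to grow, while the [PSI+] parent grows by reading through the premature stop codon.

4. Check growth on glycerol medium. Guanidine can induce respiration-deficient petites, which would be poor matches for the parent.

5. Freeze two or three isolates that pass, recording the dose and temperature. Keeping several lets you check that a later phenotype is not peculiar to one clone.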